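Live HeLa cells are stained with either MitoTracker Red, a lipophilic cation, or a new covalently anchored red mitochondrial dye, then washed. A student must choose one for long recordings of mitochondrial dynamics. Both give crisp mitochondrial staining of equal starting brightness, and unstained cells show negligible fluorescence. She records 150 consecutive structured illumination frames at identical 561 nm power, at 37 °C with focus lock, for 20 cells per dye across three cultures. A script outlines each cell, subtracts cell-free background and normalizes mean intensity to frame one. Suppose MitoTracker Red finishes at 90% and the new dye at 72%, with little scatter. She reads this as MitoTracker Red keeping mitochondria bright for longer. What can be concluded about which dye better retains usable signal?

The comparison is well matched in several respects. Equal starting brightness and identical illumination make normalization reasonable, negligible autofluorescence excludes a cellular background floor, and focus lock deals with drift. With little scatter across three cultures, the gap between 90% and 72% is unlikely to be noise.

The harder issue is what that gap measures. Whole-cell mean intensity is a good bleaching measure for a label that stays put, as in a fixed specimen, because the surviving fluorescence still comes from the labelled structure. Covalent anchoring should make that approximately true for the new dye. A lipophilic cation, however, accumulates according to membrane potential, and 150 structured illumination frames can cause enough photodamage to depolarize mitochondria. Released dye could then spread into the cytoplasm and other membranes while remaining inside the cell outline. The script would still count it, and subtracting cell-free background would not remove it.

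Some MitoTracker Red variants react with thiols, which would limit this escape, but nothing stated shows that most of the dye is bound. Washing and crisp initial staining establish only where it was before illumination. Reconstruction may suppress diffuse light, but it does not make a whole-cell average specific to mitochondria. The possible effect is also large enough to matter: if just over a fifth of MitoTracker's remaining signal had left the mitochondria while the new dye stayed in place, the ranking would reverse.

Redistribution has not been demonstrated, and MitoTracker may truly be more photostable. The present numbers show only that it retains more whole-cell fluorescence, leaving usable signal undecided. I recommend reanalysing the existing recordings for mitochondrial intensity above adjacent cytoplasm, using masks that follow the organelles and counting those that become undetectable as lost signal. She should choose the dye that preserves that contrast for longer.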